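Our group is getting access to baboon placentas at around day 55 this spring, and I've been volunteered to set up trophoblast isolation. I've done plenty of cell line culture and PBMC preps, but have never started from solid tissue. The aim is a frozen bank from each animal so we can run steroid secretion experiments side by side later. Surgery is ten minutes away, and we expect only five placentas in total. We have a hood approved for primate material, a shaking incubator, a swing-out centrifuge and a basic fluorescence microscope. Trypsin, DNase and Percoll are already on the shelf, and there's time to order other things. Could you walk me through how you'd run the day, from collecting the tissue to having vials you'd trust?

I'd adapt the rhesus trypsin/Percoll method and freeze uncultured cells, rehearsing through thawing on spare placenta first. Plan eight digests, since late rounds can give the most and purest trophoblasts. Baboon may differ, so process rounds separately at first.

1. Transport in cold HBSS with antibiotics. In the hood, remove decidua and membranes, rinse and mince villi.
2. Digest at 37°C with 0.2 mg/mL DNase, about 5 mL/g: ten minutes each in 0.1% then 0.2% trypsin unshaken, then six shaken 30-minute rounds in 0.2%. Quench each harvest in 10% serum. Keep tissue until release tails off.
3. Strain at 100 µm, pellet and layer over 25%/60% isotonic Percoll. Spin at 1,200 g for 20 minutes, brake off. Collect and wash the 25%/60% interface.
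4. Freeze 1 to 2 million cells/vial in 90% FBS/10% DMSO at 1°C/minute, then store in nitrogen vapour. Rounds four to eight are your likely bank.
5. Thaw one vial per fraction per animal and plate on collagen overnight. Aim for 80% viability, 90% cytokeratin 7-positive, vimentin-negative cells (early fractions can express both), negative mycoplasma and progesterone secretion above medium blanks. Supply androstenedione if measuring oestrogens.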